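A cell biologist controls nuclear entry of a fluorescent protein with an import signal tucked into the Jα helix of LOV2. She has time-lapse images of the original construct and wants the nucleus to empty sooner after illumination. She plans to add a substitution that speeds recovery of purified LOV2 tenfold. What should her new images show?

Let p be the photoexcited fraction and L the fraction of dark molecules that are open anyway. Signal exposure is then roughly p + (1 − p)L, leaving L in darkness. Residues governing recovery may also restrain Jα, so expect either faster or slower mutants to raise L, increasing resting nuclear fluorescence.

Emptying also requires recaging and export, so tenfold faster photochemistry may gain little.

Evidence is limited and mixed. She should image several mutants beside the parent, unlit and lit, reject leaky or unresponsive ones, and time the survivors' emptying directly.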